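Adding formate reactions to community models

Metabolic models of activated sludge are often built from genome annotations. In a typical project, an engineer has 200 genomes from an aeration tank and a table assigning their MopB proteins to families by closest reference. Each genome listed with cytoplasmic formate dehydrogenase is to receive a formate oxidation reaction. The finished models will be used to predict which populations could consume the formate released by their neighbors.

Each added reaction creates a potential consumer, so the underlying gene must be verified first. Closest-reference assignment can label NuoG, a cofactor-less subunit of complex I, as formate dehydrogenase. Including NuoG references does not prevent this, because the shared domains dominate the score. An ordinary aerobe can thus acquire a fictitious formate pathway.

The deciding step is to examine the metal-binding residue of all candidates, however strong their matches. Recover complete genes by nucleotide search and translate them with selenocysteine preserved. Align them with characterized enzymes and NuoG, using a solved enzyme structure to distinguish the ligand column from the iron-sulfur cysteines. Accept cysteine or selenocysteine in that column, discard well-aligned sequences lacking both, and class partial or doubtful sequences as unresolved. Confirm the decisions with a tree and with adjacent genes, which may encode either complex I or formate dehydrogenase partners.

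Add the reaction only to genomes with an accepted sequence, then rerun the models with unresolved carriers included. Record the fraction excluded, since no established correction factor exists. Substrate, activity and reaction direction remain assumptions of the model.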